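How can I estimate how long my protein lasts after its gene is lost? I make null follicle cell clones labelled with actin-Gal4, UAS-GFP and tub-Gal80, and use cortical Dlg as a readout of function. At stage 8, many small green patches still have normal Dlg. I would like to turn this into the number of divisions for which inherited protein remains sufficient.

Most people would plot phenotype against patch size, but small, normal patches might not be clones. From stage 6, actin-Gal4 can produce GFP despite Gal80, probably by overpowering it, which imitates perdurance. This hasn't been quantified, so test matched FLP-less flies.

Repeat your scoring before stage 6, or identify stage 8 clones through loss of ubiquitin-driven nuclear GFP. For the latter, use needles gently, avoid pipetting unfixed ovaries and check for twin spots, since damaged cells can look fine yet lose GFP and Dlg. Model perdurance only if confirmed mutants still look normal.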